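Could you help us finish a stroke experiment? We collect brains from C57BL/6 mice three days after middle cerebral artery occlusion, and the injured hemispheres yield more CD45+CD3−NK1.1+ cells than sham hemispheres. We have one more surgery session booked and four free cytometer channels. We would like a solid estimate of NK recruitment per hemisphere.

Spend those channels on CX3CR1, F4/80, NKp46 and CD49b. Microglia and macrophages can apparently express NK1.1 in SOD1-G93A spinal cord, so your extra events might be myeloid. That evidence is mixed and may not extend to stroke, so test it directly.

Define microglia and macrophages first with CD45, CX3CR1 and F4/80, including CD45-high cells. Assess NK1.1 against each population's background, and sort them to measure its transcript, Klrb1c. Then count the remaining CD3−NK1.1+NKp46+CD49b+ cells per hemisphere. Subtract the sham count to estimate NK accumulation.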